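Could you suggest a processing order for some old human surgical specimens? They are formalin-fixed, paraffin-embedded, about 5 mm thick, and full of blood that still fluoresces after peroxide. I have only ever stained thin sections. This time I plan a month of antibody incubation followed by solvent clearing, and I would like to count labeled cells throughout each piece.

Bleach, wash, quench, and only then stain. For the quench, soak the pieces for three hours, protected from light, in 10 mM copper sulfate buffered with 50 mM ammonium acetate at pH 5. Follow with two hour-long PBS washes and an overnight one. The effect should last your whole month and through clearing. Saving copper until after staining, as section protocols do, would dim the cells you want to count. Success elsewhere is uneven, so first compare background and labeling on quenched and unquenched spares at one exposure, alongside no-primary controls.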